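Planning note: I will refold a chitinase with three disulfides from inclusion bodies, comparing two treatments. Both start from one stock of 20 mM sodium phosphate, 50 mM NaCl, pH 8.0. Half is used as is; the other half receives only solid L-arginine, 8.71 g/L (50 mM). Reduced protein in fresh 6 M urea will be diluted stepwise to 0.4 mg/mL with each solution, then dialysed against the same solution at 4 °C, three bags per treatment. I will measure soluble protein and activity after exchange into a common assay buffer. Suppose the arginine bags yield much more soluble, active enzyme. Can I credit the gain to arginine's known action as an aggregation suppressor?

To credit aggregation suppression, I need the two treatments to be alike in everything else that governs folding. Protein concentration, urea carryover and temperature are matched. The common assay buffer should remove any direct effect of arginine on the activity measurement, and three bags each should be enough to see a large difference.

What am I actually weighing out, though? At 8.71 g/L for 50 mM, the molar mass is 174.2, so this is the free base, and I am not readjusting the pH. Phosphate at pH 8.0 is already mostly dibasic, leaving only about 2 mM of the acidic form to donate protons. With arginine's amino group at a pKa near 9, protonating roughly 2 mM out of 50 puts the solution a little above pH 10. Dialysis against the same solution will hold it there.

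Two pH units matter a great deal for a reduced protein that must form three disulfides. Cysteine thiols have a pKa around 8.5, so they go from mostly protonated to mostly thiolate, which speeds both air oxidation and the reshuffling of wrong pairings. With no redox couple added, that could well govern the yield. The higher pH will also change the protein's net charge, probably making it more negative and less prone to aggregate. Either effect could give more soluble, active enzyme, and that gain would survive exchange into assay buffer. Meanwhile, 50 mM is well below the several hundred millimolar usually used to suppress aggregation.

I therefore could not credit the gain to arginine's suppressor action, since there is a serious risk that I would be measuring a pH effect. I will titrate the arginine solution back to pH 8.0 with HCl and confirm that both solutions match at 4 °C before running the comparison.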